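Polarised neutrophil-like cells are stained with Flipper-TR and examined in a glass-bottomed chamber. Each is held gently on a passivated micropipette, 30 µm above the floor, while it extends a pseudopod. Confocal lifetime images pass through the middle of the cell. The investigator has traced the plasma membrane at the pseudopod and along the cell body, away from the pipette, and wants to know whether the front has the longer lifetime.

The cells are 30 µm above the glass, so both traced regions are free membrane. To see why that matters, write a region's lifetime approximately as

τ = τ_free − a·δ,

where a is the fraction of photons from adhered membrane and δ is the reduction associated with adhesion, about 0.25 ns on glass. Subtracting two regions gives

τ_front − τ_body = (τ_free,front − τ_free,body) − δ·(a_front − a_body).

In bottom-plane images of spread cells, a falls near the outline. The last term then creates a 1–2 µm rim unrelated to actin, which calls for an arrested-cell baseline. Here a is zero in both regions, so that term vanishes and the ordinary comparison is right.

Pool the photons along each traced segment, leaving out internal membranes, and fit both decays with the same model. Subtract body from front for each cell, then report the mean and confidence interval with cells as replicates. Keep the pseudopod tip in the analysis. A positive difference is consistent with higher tension, although lipid composition also contributes and tension units require calibration in these cells.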